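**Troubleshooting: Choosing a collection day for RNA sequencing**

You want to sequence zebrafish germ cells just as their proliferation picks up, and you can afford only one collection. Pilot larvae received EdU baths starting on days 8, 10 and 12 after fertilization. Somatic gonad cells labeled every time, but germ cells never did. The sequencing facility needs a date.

Most people would book a later day, trusting the somatic control. That could miss the onset, because multiplying germ cells can stay EdU-negative beside well-labeled neighbors.

Instead, stain each age for Vasa and tyramide-amplified phospho-histone H3, which bypasses uptake. Calculate the percentage of germ cells per gonad that are positive, including those with signal filling the nucleus. Scored this way, positives can be plentiful. Collect when this relative index climbs.

Evidence across labs is inconsistent, so verify with germ cell counts through day 14, which may respond about two days later.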